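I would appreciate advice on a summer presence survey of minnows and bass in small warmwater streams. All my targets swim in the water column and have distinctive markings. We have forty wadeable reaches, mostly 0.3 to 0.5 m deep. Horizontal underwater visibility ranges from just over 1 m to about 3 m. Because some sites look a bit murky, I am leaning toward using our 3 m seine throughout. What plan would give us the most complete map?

Snorkel all forty reaches, including the murkier ones. Lower clarity handicaps a seine as well, and snorkeling tends to stay ahead down to about 1 m visibility. Your depths improve underwater observation without improving netting. Overall, two to three times as many detections is a reasonable expectation, though some species may show little difference.

Make at least two daylight visits, moving upstream over 100 to 200 m at approximately 2 m per minute. Verify untested species by following some snorkel passes with the seine, and switch to capture if visibility drops below 1 m.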